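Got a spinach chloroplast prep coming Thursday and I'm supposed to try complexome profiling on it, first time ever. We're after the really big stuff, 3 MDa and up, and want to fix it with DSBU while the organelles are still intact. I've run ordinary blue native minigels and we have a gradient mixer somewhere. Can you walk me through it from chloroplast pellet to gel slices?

I'd crosslink the intact chloroplasts, solubilize in SDS and run a large-pore gel, since ordinary gels resolve poorly at this size. Crosslinked chloroplasts largely resist digitonin, and dodecyl maltoside recovers little in your range, so let SDS extract while the links hold assemblies together. Practice casting before Thursday, and treat these amounts as starting points.

1. Cast a 2.5–9% gradient in your usual blue native buffer, with glycerol in the heavy solution. Large-pore recipes use a stacker of about 3% total acrylamide, 20% of it bis. A precast 3–12% gel is a good backup, though it compresses your region.

2. Gently resuspend the pellet in cold 330 mM sorbitol, 50 mM HEPES-KOH pH 8.0 and 5 mM MgCl2 at 0.3 mg chlorophyll/mL. Work in dim light, avoid Tris and BSA, and aim for 80% intactness.

3. Dissolve DSBU fresh in dry DMSO. Treat aliquots of 100 µg chlorophyll with 0, 0.5, 1 and 2 mM for two hours at room temperature, all at 10% DMSO.

4. Quench with 50 mM Tris pH 7.5 for 15 minutes, pellet at 1,000 g for 5 minutes and resuspend as before.

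5. Add an equal volume of 2% SDS in 50 mM imidazole pH 7.0, 50 mM NaCl, 2 mM aminocaproic acid, 1 mM EDTA and protease inhibitors. Leave for 20 minutes at room temperature.

6. Spin at 20,000 g for 2 minutes. Measure supernatant chlorophyll, because overcrosslinking reduces extraction. Spinach may extract differently, so check 1% digitonin and 2% dodecyl maltoside extracts on a separate blue native gel.

7. Load 20 µg chlorophyll per large well (5–8 µg on minigels), in duplicate. Omit Coomassie from sample and cathode buffer, since SDS supplies the charge. Run with 0.1% SDS in the cathode buffer, ramping to 100 V over 45 minutes, then to 460 V over 18 hours. For minigels, stay at 150 V until the front finishes.

8. Photograph, fix and stain. Choose a dose that preserves extraction and distinct bands, probably 1 mM, plus the untreated control to check that large species depend on crosslinking. Faint SDS lanes can still give good MS signal. Treat masses as apparent, since standard ladders end near 1.2 MDa and SDS may alter migration.

9. Cut 1–2 mm slices into a 96-well plate, including the well bottom and stacker. Keep the gel on glass, because the top tears easily.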